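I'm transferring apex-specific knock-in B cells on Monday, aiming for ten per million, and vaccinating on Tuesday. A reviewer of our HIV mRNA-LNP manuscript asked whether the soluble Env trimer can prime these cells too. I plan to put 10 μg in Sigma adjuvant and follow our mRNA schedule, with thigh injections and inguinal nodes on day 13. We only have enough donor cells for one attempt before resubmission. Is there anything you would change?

Yes, give your main protein group its dose intraperitoneally and analyze spleens. From the thigh, this formulation can leave rare precursors almost untouched even when the same dose primes intraperitoneally, so copying your mRNA route risks giving the reviewer a false negative. Mix your 10 μg in 100 μL of PBS with 100 μL of adjuvant for at least 25 minutes, inject everything, and measure specific donor germinal center cells on day 13. Include thigh protein as an extra control. The evidence is limited, and that group checks it in your hands.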